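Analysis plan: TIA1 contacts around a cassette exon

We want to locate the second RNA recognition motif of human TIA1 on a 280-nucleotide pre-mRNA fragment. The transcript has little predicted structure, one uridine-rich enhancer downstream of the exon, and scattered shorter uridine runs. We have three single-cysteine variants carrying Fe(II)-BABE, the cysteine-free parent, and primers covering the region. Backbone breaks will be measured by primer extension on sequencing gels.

Rationale. The lead condition will contain dilute nuclear extract and about ten conjugates per RNA. A purified reaction avoids radical scavengers but exposes every weak site to binding and cutting. Extract proteins probably cover those sites, which can improve contrast despite some scavenging. Support is qualitative and limited to one protein–RNA pair, so we assume no particular gain and will run extract-free reactions alongside.

Procedure.

1. We will heat the RNA briefly to 95°C and snap cool it.
2. Each 33 µL reaction will hold 0.1 µM RNA, 20 mM HEPES-KOH at pH 7.4, 100 mM KCl, 2.5 mM MgCl₂ and 9% (v/v) splicing-competent nuclear extract. We will include 1 mM ATP and 20 mM creatine phosphate, although their necessity is untested. Reticulocyte lysate is excluded because its catalase destroys peroxide.
3. Conjugate will start at 0.9 and 1.2 µM. These doses suit a dissociation constant near 10 nM, and saturation of naked RNA does not guarantee occupancy in extract. Every condition will have a matched control containing mock-conjugated cysteine-free protein.
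4. Samples will spend 30–45 minutes at 30°C, then 5–10 minutes on ice.
5. Fresh ascorbic acid at 5 mM and H₂O₂ at 0.025% will drive cleavage for 10 minutes on ice.
6. We will quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, recover the RNA and extend the primers.

Scoring. After normalizing lanes to invariant background bands, we will divide each band by its control. Ratios of 2 or more count as strong. Ratios of 1.2–2 count as weak and require replication. We will adopt the condition and dose with the highest reproducible ratios.

Validation. Variants must still regulate splicing, and cuts must vanish when the enhancer or the domain's binding face is mutated. A strong cut alone will not establish that a contact is needed for regulation.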